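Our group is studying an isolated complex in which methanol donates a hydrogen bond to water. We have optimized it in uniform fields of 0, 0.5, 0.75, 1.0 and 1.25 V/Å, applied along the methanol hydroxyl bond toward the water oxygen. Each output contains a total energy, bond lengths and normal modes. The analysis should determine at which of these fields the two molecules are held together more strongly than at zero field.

These outputs arise from two simultaneous effects: the field stabilizes and polarizes each molecule, and it changes their attraction. Total energies mix the two, while the contact length may hardly respond even when attraction grows.

We will therefore optimize methanol and water separately in each field, dipoles aligned, and measure strength as D(F) = E_methanol(F) + E_water(F) − E_complex(F). This includes the cost of distorting and turning the partners. Energies will come from CCSD(T), with triple- and quadruple-zeta correlation terms extrapolated by (64E₄ − 27E₃)/37. We will retain one conformer and disable automatic reorientation. A field counts as strengthening only if D(F) exceeds D(0).

For corroboration, we will identify the methanol O–H stretch by its atomic motion and compare ν(F) − ν(0) with the shift of free methanol. In simple dimers, red shifts follow binding qualitatively above roughly 0.5 V/Å, but near that value they can accompany slight weakening. That evidence does not cover this complex, so we will plot shift against D and follow D where they diverge.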